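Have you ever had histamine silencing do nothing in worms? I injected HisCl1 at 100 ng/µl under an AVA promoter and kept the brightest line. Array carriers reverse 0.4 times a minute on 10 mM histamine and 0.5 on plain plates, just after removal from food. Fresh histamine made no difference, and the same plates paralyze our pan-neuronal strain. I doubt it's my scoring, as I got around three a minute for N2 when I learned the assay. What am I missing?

The odd number is your untreated rate. At 0.5 reversals a minute against about three for N2, your carriers already behave as though AVA is silenced, leaving histamine little to remove.

My best bet is that the array impairs AVA, through excess HisCl1 or promoter load, since 100 ng/µl and the brightest line both favor overexpression. Impairment without induction isn't seen consistently, so check it in your own line. The other candidate is that today's assay conditions or the strain background suppress reversals.

To separate these, score carriers, their nonfluorescent siblings and N2 on plain plates in one session, about 10 to 15 each. Tap some on the head too, since worms with damaged AVA back up poorly. Go mainly by spontaneous reversals, though, as a normal tap response doesn't rule out a defect.

If only carriers are low, try any dimmer lines you froze, or reinject at 5 to 20 ng/µl with filler DNA to 100. Keep several lines and choose those that reverse normally without histamine. If siblings are also low but N2 is fine, outcross or reinject into fresh N2. If everything is low, check plate dryness, food carryover and rough transfers, and score well-fed young adults from one to six minutes off food.

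Once the baseline is back, allow 20 to 30 minutes on histamine with food before testing, as exposure starting at transfer may act too late. Should every line remain impaired, use a single-copy insertion or request a published AVA HisCl1 strain.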